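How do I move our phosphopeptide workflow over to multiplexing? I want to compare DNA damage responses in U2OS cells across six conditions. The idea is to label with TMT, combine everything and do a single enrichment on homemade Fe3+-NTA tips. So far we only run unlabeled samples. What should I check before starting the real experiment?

Check how much labeled material your tips retain. TMT phosphopeptides can wash straight through Fe3+-NTA while eluate purity and reporter ratios still look good.

Enrich labeled and mock-labeled halves of a practice digest, re-enrich the flow-throughs and washes, and compare what fraction of the phosphopeptide signal each half lost. If labeled peptides escape, your first try should be loading in 0.5% acetic acid after equilibrating with the same acid at pH 3.0. Run that beside your current buffer, and switch if it loses less and the specificity is acceptable.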